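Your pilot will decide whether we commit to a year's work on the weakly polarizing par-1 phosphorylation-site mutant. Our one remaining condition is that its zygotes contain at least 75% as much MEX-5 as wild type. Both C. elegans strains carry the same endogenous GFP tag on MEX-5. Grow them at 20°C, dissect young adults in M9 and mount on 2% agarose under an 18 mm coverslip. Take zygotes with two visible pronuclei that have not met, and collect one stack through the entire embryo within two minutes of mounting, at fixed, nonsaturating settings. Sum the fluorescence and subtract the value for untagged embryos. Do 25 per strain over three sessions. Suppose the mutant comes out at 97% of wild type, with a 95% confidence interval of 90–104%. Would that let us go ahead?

The interval's lower limit of 90% is well above the 75% requirement, so the decision would be wrong only if fluorescence substantially overstated MEX-5 in the mutant relative to wild type.

The clearest difference between the strains is likely to be where the protein sits. A single plane or an anterior measurement would confuse distribution with amount, but a sum through the whole embryo includes the protein wherever it lies. Signal does weaken with depth, yet the MEX-5 gradient runs along the long axis, which lies parallel to the coverslip, so flattening it should barely change the average depth of the molecules. Nonsaturating settings also rule out clipping of the bright wild-type anterior, which would otherwise flatter the mutant.

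Brightness per molecule could matter too. However, both strains carry the same tag and grow at the same temperature, and the protein is maternally supplied, so GFP maturation should be similar. Two minutes under a coverslip gives little opportunity for oxygen depletion, and already mature GFP does not need oxygen to fluoresce. A single stack keeps bleaching small and comparable, while the narrow pronuclear window precedes the later degradation of MEX-5 in the embryo.

Light from something other than MEX-5 is the remaining possibility. Autofluorescence is removed by the untagged subtraction. Free GFP released from the fusion would still be counted, but a mutant-specific excess would have to supply over a fifth of the signal to make a true 75% read as 97%, and nothing stated suggests such cleavage. Embryo and day variation are reasonably sampled by 25 zygotes per strain across three sessions.

That result would meet the condition with high confidence, and the project should go ahead.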